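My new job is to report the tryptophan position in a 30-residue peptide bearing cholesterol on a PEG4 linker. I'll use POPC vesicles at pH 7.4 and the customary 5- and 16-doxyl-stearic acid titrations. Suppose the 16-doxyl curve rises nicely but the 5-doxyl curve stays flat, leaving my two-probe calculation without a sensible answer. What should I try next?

I'd be tempted to fall back on the probe that responded, but then everything would hang on the assumed location of one loosely tethered group. A tether limits how far something can go without specifying where it makes contact. Even a beautiful curve can't recover that missing information.

The 16-doxyl group probably has enough freedom to rise to the interface, and a really buried tryptophan would usually feel 5-doxyl as well. By trusting the one curve, I could report a water-exposed residue a nanometre or two below its true position.

I'll check that both probes entered the vesicles, but I won't try to extract a depth from this pattern. Next comes acrylamide, with excitation at 290 nm, in buffer and with vesicles, for tagged and untagged peptide. Only a sharp loss of quenching, together with blue-shifted, stronger emission, would persuade me of burial. I'll also run a di-8-ANEPPS binding titration so that I don't mistake free peptide for surface peptide. If it is bound and accessible, I'll report tryptophan at or just above the headgroups. Until then, my report will call surface placement a working model and say that depth was not determined.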